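It is tempting to blame weak promoter signal from formaldehyde-fixed nuclei entirely on fixation. But the enzymatic reaction that tags their accessible DNA is often run at a temperature chosen for unfixed material. Extra heat improves the fixed samples while worsening the unfixed, perhaps because crosslinks offer protection.

A pectate lyase that fails to soften a leaf invites a similarly quick dismissal. These enzymes attack plant cell walls, some in acid and others in alkali, and the apparent failure may simply be in the wrong buffer. In either field, a sample far from its own best conditions gets less credit than it deserves.

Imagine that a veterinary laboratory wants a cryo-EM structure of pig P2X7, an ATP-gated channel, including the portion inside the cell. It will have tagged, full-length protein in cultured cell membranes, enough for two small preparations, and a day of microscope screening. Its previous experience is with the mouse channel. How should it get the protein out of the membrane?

With a new species, the easy course is to reuse familiar settings, which reveals only how the newcomer fares under another's conditions. Pig protein would take the place of the fixed nuclei or the misjudged enzyme, and the detergent blend that of heat or acidity. An incomplete map might then be mistaken for natural disorder.

The additive to vary first is the sterol cholesteryl hemisuccinate (CHS). Human P2X7 needs more than rodent P2X7, and shortage erases or weakens its cytoplasmic density while leaving the rest recognisable. The pig requirement cannot be deduced from either. Extract both preparations in 40 mM dodecyl maltoside, one with the rodent 8 mM CHS and one with the human 17 mM. Purify them alike, check on a gel that the protein is whole, and sort the screening images into 3D classes. Scale up whichever yields the greater proportion of particles with cytoplasmic domains.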